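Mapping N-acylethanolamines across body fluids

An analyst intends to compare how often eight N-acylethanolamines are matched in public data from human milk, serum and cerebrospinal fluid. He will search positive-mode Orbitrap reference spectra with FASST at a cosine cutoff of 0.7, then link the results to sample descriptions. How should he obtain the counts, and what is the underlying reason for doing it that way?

He should count only after scoring each hit against its raw spectrum. The reason is an observed one: in searches of this kind, most acyl amide hits fail 0.7 on raw data, so the search output gives a much larger total. Why the scores drop is unknown. The procedure needs no explanation of the drop, because it tests the stated cutoff directly.

For each pair, he supplies the two universal spectrum identifiers to the GNPS spectrum resolver, using the settings of the search. He records unretrievable pairs separately and keeps those with a raw cosine above 0.7 and at least three matched ions. He then adds the sample descriptions, tabulates counts before and after filtering, and compares survival among lipids and fluids to see whether his conclusions change.

This establishes which hits meet the cutoff on raw data. It has not been shown to improve identification accuracy, and rejected hits may still be the right compound. He should compare the fluids using the filtered counts and describe the matches as putative.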